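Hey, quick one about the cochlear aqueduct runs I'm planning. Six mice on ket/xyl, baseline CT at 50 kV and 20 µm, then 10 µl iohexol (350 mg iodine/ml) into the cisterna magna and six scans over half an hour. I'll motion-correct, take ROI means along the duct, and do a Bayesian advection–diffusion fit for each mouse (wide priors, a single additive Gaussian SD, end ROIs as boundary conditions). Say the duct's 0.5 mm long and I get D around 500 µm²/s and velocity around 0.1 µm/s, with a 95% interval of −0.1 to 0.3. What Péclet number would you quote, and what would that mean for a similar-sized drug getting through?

Picture an iohexol molecule arriving at the duct entrance. Its diffusion timescale, L²/D, is 500 seconds, or about eight minutes, while drifting the same distance at 0.1 µm/s would take about 83 minutes. Your half hour of scanning therefore covers the faster process well.

That molecule is in a somewhat disturbed mouse, since you've added roughly a quarter of its CSF volume as hypertonic contrast. It might get an early push, but pressure should ease within minutes of the injection ending. Sustained flow would have to reach 1 µm/s just to match diffusion, over three times your upper limit. Ketamine/xylazine also changes CSF movement, which limits extrapolation to awake animals without undermining what you measured.

I'd quote Pe = vL/D ≈ 0.1, with a signed 95% interval of roughly −0.1 to 0.3, taking the final interval from the joint posterior draws of v and D. Transport under these conditions is mainly diffusive, and net flow is indistinguishable from zero. A similar-sized, soluble drug with little binding should cross to the cochlear base in roughly five to ten minutes without needing flow. The amount delivered will depend on how long its CSF concentration stays high, and reaching the apex will take considerably longer.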